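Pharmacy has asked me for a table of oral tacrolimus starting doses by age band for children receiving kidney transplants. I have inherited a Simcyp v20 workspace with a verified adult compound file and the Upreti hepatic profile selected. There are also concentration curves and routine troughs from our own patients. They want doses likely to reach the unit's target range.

Any exposure error will pass straight into my table. Unless someone edited it, this workspace has no intestinal CYP3A4 ontogeny, and that default can overpredict tacrolimus AUC about twofold. Matching a target AUC would then give children about half what they need. Swapping to Salem wouldn't isolate the cause, because it also loads a maturing intestine.

Before calculating doses, I will:

1. Pair both liver functions with each of three hand-entered intestinal curves (maturing, flat and a copy of hepatic Upreti), with CYP3A5 ontogeny unchanged.
2. Confirm the changes in exported liver and gut abundance, Fg and clearance by age.
3. Compute predicted/observed ratios for AUC, Cmax and trough, then bias as 10^mean(log10 ratio) and error as 10^mean(|log10 ratio|).
4. Keep pairings with low error and little age trend, showing pharmacy the dose range if several survive.

Using Upreti for both organs may bring AUC close, but support is narrow and findings elsewhere conflict. It can also put troughs roughly a fifth low, which would push trough-based doses too high. I'll check our troughs separately, especially in high metabolisers.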